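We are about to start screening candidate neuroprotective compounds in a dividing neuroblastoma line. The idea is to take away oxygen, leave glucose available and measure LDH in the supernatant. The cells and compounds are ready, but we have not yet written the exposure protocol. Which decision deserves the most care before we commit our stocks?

Choose the medium carefully: retain the full 10% serum when you deoxygenate it, and correct for its LDH with cell-free blanks. Going serum-free looks tidier, yet can leave almost no damage to prevent, probably because idle cells conserve ATP by synthesising less protein. Accordingly, expect compounds that slow translation to score as hits.

Before screening, compare serum-fed and serum-free wells over one to three days, with and without oxygen. Only one line underpins this advice, and the wider picture is inconsistent, with some non-neuronal tumour cells suffering greater hypoxic losses when serum falls.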